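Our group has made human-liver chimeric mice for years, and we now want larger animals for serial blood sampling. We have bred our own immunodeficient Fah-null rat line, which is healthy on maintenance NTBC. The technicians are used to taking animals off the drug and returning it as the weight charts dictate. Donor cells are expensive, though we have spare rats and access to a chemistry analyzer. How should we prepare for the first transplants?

Use the spare rats to establish a fixed NTBC timetable. Rats deteriorate several times faster than mice after withdrawal, and weight is an unreliable guide to their liver damage, so your technicians' routine would often rescue them too late.

In small untransplanted groups, first find a concentration that produces substantial injury but prolongs survival. Start near 0.2 mg/L, expecting 0.05 to behave like withdrawal and 0.5 to do little damage. Even the right concentration kills if continued, so next find the longest exposure tolerated repeatedly, judged by survival, transaminases, and fibrosis.

Your starting candidate is seven days at 0.2 mg/L followed by four at 5 mg/L. Just two extra injury days can kill roughly half the animals. Supporting evidence is sparse, and your line may differ. Check by Ki67 that cycling stimulates host proliferation and that retrorsine suppresses it.

For recipients, give retrorsine (30 mg/kg intraperitoneally) on day −14, start cycling on day −7, and infuse 2.5 million hepatocytes intraportally on day 0. Staff may shorten an injury phase for welfare, but must never lengthen one.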